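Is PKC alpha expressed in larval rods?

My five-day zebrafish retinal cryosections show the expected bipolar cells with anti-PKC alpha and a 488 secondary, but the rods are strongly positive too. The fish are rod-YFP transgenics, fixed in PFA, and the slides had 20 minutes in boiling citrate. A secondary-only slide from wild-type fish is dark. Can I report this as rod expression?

Not yet. You could be seeing nothing but YFP in those rods, and your wild-type control has none to show. Unlike GFP, YFP can stay bright after a citrate boil. Borohydride bleaching is no dependable fix, and DsRed is similarly stubborn.

People's experiences vary, so image your own unstained transgenics before and after boiling, using your PKC exposure. Anything above a boiled non-transgenic sibling means that channel is taken. In that case, redo PKC in far-red, and report it only if rods label with the primary and stay dark on a transgenic secondary-only slide.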